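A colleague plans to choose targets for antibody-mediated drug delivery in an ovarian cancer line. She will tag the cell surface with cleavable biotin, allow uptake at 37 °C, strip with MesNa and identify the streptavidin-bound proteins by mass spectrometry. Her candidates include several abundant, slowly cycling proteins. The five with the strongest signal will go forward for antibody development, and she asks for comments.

This ranking could reward proteins that hardly enter the cell. Some surface biotin survives stripping and gets counted as uptake. If 2% survives and 2% enters, half the signal is false.

Labs see different residuals, so she should measure hers first. She needs unlabeled, cold unstripped, never-warmed stripped and warmed stripped cells, fixed, permeabilized and stained with fluorescent streptavidin for flow cytometry. After subtracting the unlabeled reading and dividing by the unstripped total, the never-warmed value is the residual. Warmed minus never-warmed estimates uptake, although individual targets may depart from both averages.

Unless the residual is negligible even for slow candidates, she should mask stripped, intact cells with 25 µg/mL free streptavidin for 30 minutes on ice, washing extensively before lysis. This works on HeLa cells. In her line, she must confirm that background drops while subtracted uptake holds.

Whether masking prevents false hits beyond subtraction alone is unproven. Either way, she should subtract the peptide areas of an identically processed, never-warmed control, and commission antibodies only against proteins well above it.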